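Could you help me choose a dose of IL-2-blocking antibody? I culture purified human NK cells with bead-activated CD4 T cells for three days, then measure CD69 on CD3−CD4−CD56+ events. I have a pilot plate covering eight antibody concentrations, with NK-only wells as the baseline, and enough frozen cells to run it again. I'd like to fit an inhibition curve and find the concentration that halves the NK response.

Rerun the plate with dye-labelled NK cells before fitting anything. Among activated T cells, anywhere from a few percent to two fifths of NK cells can acquire CD3, and by day three most may be CD4-dim. Your gate removes them, and they are probably the ones that contact stimulated. If the antibody changes that loss, the curve will mix inhibition with a changing denominator.

1. Verify NK purity, because stray T cells would be labelled too.
2. Before combining the cells, give the NK cells 5 µM CFSE for 10–15 minutes at room temperature. Quench and wash well. Leave FITC free of antibodies, and use less dye if survival or spillover is troublesome.
3. Use this batch for every dose and the NK-only baseline. Add unlabelled T-only wells, plus unlabelled NK wells to reveal dye effects.
4. Collect with EDTA, pipetting to break up pairs. Stain for viability, CD56, CD3, CD4 and CD69.
5. Select live singlets, then CFSE-positive events, cutting between the labelled and unlabelled peaks. Confirm CD56 and keep CD3-positive and CD4-dim cells. This is your denominator throughout.
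6. Make sure T-only wells leave that gate almost empty. Labelled CD3-positive events should have single-cell scatter and far less CD4 than T cells. Wide pulses with full T cell brightness suggest conjugates.

Now subtract the NK-only baseline from each CD69 percentage and fit the response against log concentration.

For each donor and dose, also record f, the fraction of labelled cells your old gate rejects. That gate's error is f × [P(retained) − P(excluded)], where P is the percentage positive for CD69. The CD3 and CD4 changes are known from few donors, and the activation bias is inferred, so this calculation tells you how much it matters to your dose choice.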